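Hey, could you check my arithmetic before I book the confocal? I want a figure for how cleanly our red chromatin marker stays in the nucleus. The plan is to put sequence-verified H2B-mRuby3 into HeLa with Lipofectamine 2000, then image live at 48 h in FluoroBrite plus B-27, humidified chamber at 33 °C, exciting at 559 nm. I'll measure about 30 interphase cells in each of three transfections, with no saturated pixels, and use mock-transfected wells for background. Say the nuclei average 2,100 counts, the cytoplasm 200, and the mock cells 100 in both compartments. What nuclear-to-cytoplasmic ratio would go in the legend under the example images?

The straightforward calculation gives 20:1. Subtracting the mock background leaves 2,000 counts in the nucleus and 100 in the cytoplasm, and 2,000 divided by 100 is 20. Dividing the raw values would give 10.5, which understates the enrichment because half of the cytoplasmic reading is background.

What could upset that is the small denominator. If the background were off by 10 counts either way, the ratio would move to about 18 or 22. To change the picture substantially, though, it would have to be wrong by several tens of counts. You're measuring it in mock-transfected cells in the same medium, which captures both detector offset and autofluorescence, and it agrees between compartments. With identical acquisition settings and roughly 90 cells, there's little reason to expect an error that large. You've also excluded saturated pixels, which would clip the nuclear signal, and mitotic cells, which lack an intact nuclear envelope. Strong nuclear enrichment is just what you'd expect from a histone that is incorporated into chromatin.

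For the real data, calculate a ratio for each transfection and give the mean and spread of those three values. On your example numbers, the simple calculation holds, and the legend can read: "H2B-mRuby3 had a background-subtracted nuclear-to-cytoplasmic intensity ratio of approximately 20:1 in live interphase HeLa cells (about 90 cells from three transfections)."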